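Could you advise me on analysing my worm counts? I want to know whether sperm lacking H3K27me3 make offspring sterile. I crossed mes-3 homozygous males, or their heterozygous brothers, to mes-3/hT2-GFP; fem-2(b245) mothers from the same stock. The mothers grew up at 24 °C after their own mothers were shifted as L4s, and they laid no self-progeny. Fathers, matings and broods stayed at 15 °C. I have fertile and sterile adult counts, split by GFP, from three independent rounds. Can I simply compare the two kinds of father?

Yes, the direct comparison is appropriate. Such counts can mislead when the mothers come from another background, such as fog-2, because the sterility is reported to need maternal mes-3 heterozygosity together with fem-2(ts). Your mothers have both, and your temperatures are the ones known to work, so you need no additional cross.

For each round, divide the number of sterile adult hermaphrodites by the number scored, keeping GFP-negative homozygotes apart from GFP-positive heterozygotes. Within each genotype, subtract the sterile fraction for heterozygous fathers from the fraction for homozygous fathers. Plot the three differences and give their mean with a confidence interval, treating the round as the replicate.

Because you are comparing offspring of matching genotype, a consistent excess of sterility from homozygous fathers supports a role for the marking of sperm chromosomes. Read the heterozygous class in the same way, since one working zygotic copy is expected to protect only modestly. Put the maternal genotype and temperatures in your conclusion, and confine the claim to that background.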